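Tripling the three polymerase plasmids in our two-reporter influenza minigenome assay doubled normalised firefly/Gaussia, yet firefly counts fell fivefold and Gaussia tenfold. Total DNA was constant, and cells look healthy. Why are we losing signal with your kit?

The loss most likely comes from raising polymerase without raising NP, since a reagent fault would also dim your original condition read alongside. The ratio doubled only because Gaussia fell twice as far as firefly, so it does not show higher polymerase activity.

These are the causes to consider, likeliest first:

1. NP may have become limiting. Extra polymerase alone can lower both signals, possibly because NP that was sufficient before is now scarce relative to it. That mechanism is unproven, so test it by tripling NP too. If you kept total DNA constant by cutting NP or reporter plasmids, restore them and replace only empty vector.
2. Extra PA may be causing host shutoff. Standard PA plasmids also produce PA-X, which degrades Pol II transcripts while cells can still look healthy. That would reduce a constitutive Gaussia control directly, and viral reporters by reducing NP and polymerase expression. If so, returning PA to its original amount should restore much of the signal.
3. A new polymerase prep may be impairing transfection through endotoxin or a wrong concentration, which matters more at triple the dose. Requantify it or try another prep.

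To separate these, run one plate in triplicate with the original mix, all three subunits tripled, each subunit or NP tripled alone, and all four tripled. Include a no-PB1 background control, balance with empty vector, and add a little constitutive GFP plasmid throughout. Rescue by NP suggests imbalance, dimmer GFP and lower counts with PA alone suggest shutoff, and a drop that disappears with a fresh prep implicates the DNA.

To check the kit, reread a saved bright sample with freshly prepared substrates, both neat and diluted tenfold. Keep Gaussia timing identical between wells because its flash fades quickly.

If Gaussia is itself a viral template, the ratio reflects competition between the two segments and cannot normalise for transfection. In that case, also run each reporter alone in every condition, and claim rescue from competition only if raw firefly rises in the paired wells. Either way, report both raw signals, and fall back on the original mix while titrating polymerase and NP together at 0.5, 1 and 2 times that dose.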